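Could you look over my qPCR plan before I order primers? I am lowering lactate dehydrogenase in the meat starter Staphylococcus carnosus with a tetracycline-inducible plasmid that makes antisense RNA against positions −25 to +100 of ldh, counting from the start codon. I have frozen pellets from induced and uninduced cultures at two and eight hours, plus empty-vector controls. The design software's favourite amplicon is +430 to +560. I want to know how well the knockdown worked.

Make your main amplicon cross the end of the targeted region, with the forward primer near +20 and the reverse wholly outside, near +180. Antisense can deplete RNA where it pairs while leaving the remainder almost unchanged, so +430 to +560 alone could give a false negative. Two primers inside the target would amplify the antisense and its plasmid, but both lack the +180 site.

Prepare random-primed cDNA from DNase-treated RNA at both times. Keep the software's pair to see how far the loss extends, and confirm antisense expression with one primer in transcribed vector sequence and one in the insert. Report 2^(−ΔΔCt) separately for each ldh amplicon, where ΔΔCt is target-minus-reference Ct in induced cells minus that in uninduced cells.

The crossing pair should give no meaningful product from pure plasmid and show no inducer effect in empty-vector cells. To detect assay interference, reverse-transcribe an equal mix of induced and uninduced RNA, which should give their linear average.

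Evidence for local loss is limited and mixed, so check by comparing your two positions. If neither falls, measure enzyme activity, since translation may still be blocked.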